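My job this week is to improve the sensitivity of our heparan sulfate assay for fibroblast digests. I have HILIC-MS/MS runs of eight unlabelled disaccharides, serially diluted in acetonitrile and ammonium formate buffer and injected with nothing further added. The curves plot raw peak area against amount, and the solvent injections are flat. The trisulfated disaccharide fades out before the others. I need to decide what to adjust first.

These curves use external calibration, so the vials contain no internal standard. Had we added a fixed dose of an analogue such as ΔUA,2S-GlcNCOEt,6S, I would first check whether its background set the floor for the similar ΔUA,2S-GlcNAc,6S. Without a spike that cannot happen, and the ordinary suspects are the right ones. I will extract the trisulfated compound's sulfate-loss and adduct ions at its retention time, soften the source if it is shedding sulfate, and reduce sodium contamination if adducts dominate. Then I will compare vial types for adsorption and repeat the low standards.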